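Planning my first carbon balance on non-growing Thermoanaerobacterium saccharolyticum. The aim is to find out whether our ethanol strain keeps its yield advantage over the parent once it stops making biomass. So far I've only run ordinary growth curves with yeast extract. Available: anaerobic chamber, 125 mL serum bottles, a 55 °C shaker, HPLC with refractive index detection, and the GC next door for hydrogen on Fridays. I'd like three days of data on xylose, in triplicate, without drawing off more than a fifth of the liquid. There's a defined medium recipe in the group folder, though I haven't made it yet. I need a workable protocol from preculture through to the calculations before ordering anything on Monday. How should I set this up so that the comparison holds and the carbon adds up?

Use washed cells in defined medium without nitrogen, omitting ammonium, urea and yeast extract and replacing cysteine with sulfide. First passage both strains twice in the complete recipe to confirm they grow.

Nitrogen starvation can stall fermentation after about a day in Clostridium thermocellum. Your species may differ, so pilot sulfur limitation alongside it: keep ammonium or urea, swap bulk sulfates for chlorides, and use 0.01 g/L cysteine without sulfide or yeast extract. Deoxygenate carefully and count from the OD plateau.

Harvest in mid-exponential phase, wash twice anaerobically and resuspend at OD600 1 with 5 g/L xylose and 100 mM MES, pH 6.2, since the parent acidifies. Use 50 mL per bottle under butyl stoppers, flushing with nitrogen to remove chamber hydrogen. Shake triplicates at 55 °C alongside no-xylose controls and cell-free ethanol blanks. Pilot one bottle per strain in each medium and choose whichever sustains fermentation without growth, adjusting cell density or sugar so xylose lasts three days.

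Start on Tuesday to finish on Friday. Take 1.2 mL at 0, 4, 8, 24, 48 and 72 hours for OD, pH, pellet protein and HPLC (xylose, ethanol, acetate, lactate). Measure dry weight at time zero and on final cultures, and record cooled headspace pressure before GC.

Carbon recovery is carbon in products, CO2 and biomass change divided by xylose carbon consumed, estimating one CO2 per ethanol or acetate. Aim for 90 to 110%, and cross-check with an electron balance including hydrogen. Compare control-corrected ethanol yields (maximum 1.67 mol/mol) at similar xylose consumption. Report rates by interval, since they may fall.

Order MES, sulfide, cysteine, chloride salts, stoppers, standards and missing vitamins. If starved cells barely ferment from the outset, raise the OD to 3 to 5.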